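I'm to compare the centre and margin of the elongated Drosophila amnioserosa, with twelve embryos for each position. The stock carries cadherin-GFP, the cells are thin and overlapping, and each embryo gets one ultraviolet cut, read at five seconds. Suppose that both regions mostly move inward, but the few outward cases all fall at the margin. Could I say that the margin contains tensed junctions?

Changing position changes both my target and whatever lies unseen below it. If the probe reaches both, a regional difference in collateral damage can look like a regional difference in the target.

Nuclei in this tissue often extend under junctions, and hitting one is associated with outward movement, mechanism unknown. I don't know whether that happens more at the margin. If it does, I'd be inventing a tensed border, so with this stock I could only call those cases unexplained and possibly artefactual.

I'll bring in histone-RFP and take stacks before and after firing. In both regions, I'll deliberately cut over nuclei and away from them, with the clearance set by pilot damage. A colleague can score hits without seeing the movement. I'll consider marginal tension only if cuts there still open with every nucleus spared.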